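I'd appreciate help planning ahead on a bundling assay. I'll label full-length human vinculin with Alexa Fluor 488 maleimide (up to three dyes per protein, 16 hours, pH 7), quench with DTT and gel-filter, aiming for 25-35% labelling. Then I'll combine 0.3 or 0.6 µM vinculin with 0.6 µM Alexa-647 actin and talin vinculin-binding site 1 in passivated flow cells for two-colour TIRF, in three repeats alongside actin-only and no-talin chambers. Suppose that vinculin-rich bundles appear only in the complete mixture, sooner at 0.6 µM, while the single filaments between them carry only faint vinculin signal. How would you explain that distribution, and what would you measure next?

The likeliest explanation is that talin-activated vinculin crosslinks filaments and is retained best where it can hold two at once. I'd next measure vinculin per filament and its residence time in bundles versus single filaments.

Talin's binding site and actin together favour open vinculin, whose tail binds actin and dimerises. On a lone filament, attachment is probably brief. Between aligned filaments, a dimer can release one contact and rebind while the other holds, so vinculin accumulates and zips the bundle. More vinculin makes those bridges form sooner. Cysteine labelling could conceivably loosen autoinhibition, but if that were driving bundling, the same labelled protein would bundle actin in your no-talin chambers, and it doesn't.

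Bundles also contain more actin, so compare background-subtracted 488/647 ratios, using single filaments to calibrate filament number. A higher ratio in bundles means real enrichment, while an equal ratio means they simply offer more binding sites. Then use photobleaching recovery or sparse single-molecule imaging. Slower exchange in bundles, with vinculin rising as filaments zip together, would support retention by bridging.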